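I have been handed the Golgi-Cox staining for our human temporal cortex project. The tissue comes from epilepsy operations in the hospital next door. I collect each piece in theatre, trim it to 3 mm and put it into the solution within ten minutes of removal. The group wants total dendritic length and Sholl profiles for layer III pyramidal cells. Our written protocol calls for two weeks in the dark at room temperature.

Human tissue makes me stop and consider the incubation temperature. Post-mortem brain that was frozen unfixed digests itself quickly once it is thawed and warm, probably ahead of the advancing stain. If I had slabs like that, I would impregnate them in an ice-water bath for about 30 days, since room temperature could cost me most of the visible neurons.

My pieces, though, go from the patient into the jar within minutes. They have had no post-mortem delay and no freezing or thawing, so the reason for chilling is absent. A benefit from cold has not been established for fresh tissue. Cold also slows filling and can leave distal dendrites unstained, which would work against a measurement of total length.

I will therefore follow our protocol as written, with two weeks at room temperature in darkness and the usual solution changes. I will look at 100 µm sections from a spare piece to confirm that spines and branch tips have filled, exclude any stained vessels, and then trace cells at a consistent depth.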